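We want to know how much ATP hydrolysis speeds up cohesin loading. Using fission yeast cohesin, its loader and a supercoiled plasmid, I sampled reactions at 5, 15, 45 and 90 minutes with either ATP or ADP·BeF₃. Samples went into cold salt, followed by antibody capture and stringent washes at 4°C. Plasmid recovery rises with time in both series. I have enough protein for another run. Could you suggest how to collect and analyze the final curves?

The two curves probably follow different products, so separate those before fitting any rates. With ADP·BeF₃, cohesin stops at a gripping intermediate in which the loader and Smc3 surround DNA that has yet to enter the main ring. This enclosure withstands salt at 4°C and could explain the whole analog curve. Cutting the plasmid would not expose the problem, since free ends let DNA escape from both structures. You need an extended warm salt treatment, which empties the intermediate and spares most cohesin loaded through hydrolysis.

1. Calibrate the treatment on a late sample from each series. Follow retention in high salt at 32°C until the analog value stops falling while the ATP value holds. Plan on 60 minutes, which is known to work for these proteins but has not been optimized.
2. Repeat your loading series, adding one without nucleotide. Quench each sample in cold 750 mM NaCl buffer and capture at 4°C. Supply no further nucleotide or analog.
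3. Wash the chilled beads with 750 mM NaCl once and 500 mM three times.
4. Make two equal portions in 750 mM NaCl. Warm one at 32°C for the chosen duration and leave the other on ice. Use the same duration for every sample, however long its loading reaction ran.
5. Keep the liquid from each portion. Wash once more with cold high salt, rinse near 100 mM NaCl, and elute.
6. Confirm that warming leaves cohesin on the beads and releases undegraded plasmid. On spare warmed beads, check that linearization frees the remaining DNA.

Plot twice the warm eluate's DNA divided by that sample's input against reaction time. This is your completed loading curve. Plot the cold values separately as total entrapment, remembering that the difference includes some loss of loaded complexes as well as intermediate. If the warmed analog series matches the no-nucleotide series, report no detectable loading and do not fit a rate to it.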